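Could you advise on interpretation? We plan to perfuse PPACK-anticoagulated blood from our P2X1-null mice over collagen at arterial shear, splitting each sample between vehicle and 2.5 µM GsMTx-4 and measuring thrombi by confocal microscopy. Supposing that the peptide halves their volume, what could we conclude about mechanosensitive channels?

Most people would ask about platelet counts varying between mice, but splitting each sample takes care of that.

More interesting is your reliance on one drug to define one pathway. If it also disturbs something else feeding the measurement, both effects get the same label. In dendrites, T-type calcium channel blockers also shrink the voltage spike, probably exaggerating those channels' share of calcium entry.

With GsMTx-4, the known neighbour is P2X1, an ATP-gated channel that promotes thrombus growth and is partly inhibited at your dose. But that error requires P2X1 to be present, and your mice have none.

Go ahead with both arms as planned. A halving would mean that half the thrombus volume in these mice is GsMTx-4-sensitive and independent of P2X1. That supports a role for mechanosensitive channels, without identifying which one.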